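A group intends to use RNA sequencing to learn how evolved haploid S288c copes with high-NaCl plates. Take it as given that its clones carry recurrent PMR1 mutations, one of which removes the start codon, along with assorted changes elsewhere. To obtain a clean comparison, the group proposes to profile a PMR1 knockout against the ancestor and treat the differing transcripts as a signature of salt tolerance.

**1. What would that signature get wrong?**

It would label a sensitive strain's expression pattern as tolerance. On these plates, PMR1 deletion reduces growth below the ancestor's, whereas evolved start-loss and missense alleles increase it. Perhaps the evolved versions spare some protein or regulatory sequence, or perhaps they are true nulls and the deletion additionally interferes with a flanking gene. There is no clear favourite between the two.

**2. Could a reporter for the sodium exporter ENA1 validate the knockout first?**

No. Reporter expression rises with the deletion as well as with the evolved alleles, and both also withstand lithium. Either check would approve the wrong strain. The deciding measurement is growth on the medium used for selection.

**3. Which strains should be profiled?**

Recreate the start loss and another evolved allele individually in the ancestor's PMR1 gene, with an identically marked control if markers are needed. Compare tenfold dilutions with the ancestor, evolved clones and knockout on unstressed and selecting plates. Profile the reconstructions that match their evolved clones against the control, and include the knockout only as a contrast.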